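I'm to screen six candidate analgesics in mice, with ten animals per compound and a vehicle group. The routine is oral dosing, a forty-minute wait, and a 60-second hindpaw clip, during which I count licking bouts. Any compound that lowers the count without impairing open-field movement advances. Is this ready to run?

The rule treats less of one behavior as less of the state behind it. But behaviors share the available time, so one can also dwindle when a more urgent one takes over.

A mouse in greater pain may shake its paw more and lick it less, probably because the shaking gets in the way. That is known only from a brainstem manipulation, but if any of my compounds does likewise, I'll advance a drug that worsens pain. Normal walking wouldn't expose it.

So I'll amend the routine first. I'll film a baseline after dosing, the clip minute, and five minutes after removal. My main outcomes will be shaking time, licking with the clip on, and licking afterward. A compound advances only if responding falls, nothing replaces it, and movement is intact. If shaking rises and licking persists after the vehicle mice have settled, I'll flag a heightened response, however low the original count.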